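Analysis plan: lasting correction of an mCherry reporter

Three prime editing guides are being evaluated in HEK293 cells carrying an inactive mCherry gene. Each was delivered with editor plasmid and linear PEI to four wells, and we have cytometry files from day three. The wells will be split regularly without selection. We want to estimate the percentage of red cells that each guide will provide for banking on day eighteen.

Day-three values will probably overstate the banked percentages, even though correction is permanent. We will measure at three-day intervals through banking, compare guides on matching days, and report retention as the late fraction over the early fraction.

PEI toxicity is the suspected, unconfirmed cause. To separate delivery from fitness, we will sort red and nonred cells, allow recovery, and track equal mixtures for twelve days.

Poor retention will prompt a less toxic reagent, followed if necessary by a selectable piggyBac editor using CAG in place of CMV. Low editing after integration will trigger an expression check before any guide redesign.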